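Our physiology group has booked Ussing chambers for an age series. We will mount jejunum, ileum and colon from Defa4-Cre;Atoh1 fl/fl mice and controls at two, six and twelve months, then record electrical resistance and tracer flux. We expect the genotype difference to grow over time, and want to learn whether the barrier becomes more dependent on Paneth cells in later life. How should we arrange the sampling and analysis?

Pair every chamber recording with cell counts from adjacent tissue, because the deficiency itself changes across your series. These mutants lose Paneth cells, and then, as they age, all the other secretory cells of the small intestine. The colon retains secretory specification. A growing genotype difference could thus reflect the loss of more cell types, and a simple age-by-genotype test cannot separate that from growing dependence on Paneth cells.

First, provide Cre-negative littermates at each age, with the same disease genotype if you use one. Expect broad loss at six and twelve months, but establish the timing in your own colony, especially if it is free of inflammation. Examine the two-month group just as closely.

Second, fix a neighboring piece whenever you mount jejunum, ileum or colon. Process mutants and controls together with Alcian blue/PAS and lysozyme staining, and use chromogranin A and DCLK1 to count enteroendocrine and tuft cells.

Third, classify each age and region before looking at the recordings. Paneth loss is selective only when all three other lineages are present in normal numbers. Fewer goblet cells in the mutant small intestine alone means that the loss has spread. A matching decline in controls suggests age, inflammation or a staining failure.

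Fourth, compare resistance and flux with littermates within each age, and label each comparison by the cells actually absent. Older mice with a depleted small intestine and an intact colon offer a useful way to separate the secretory functions of the two regions.

Finally, back up any Paneth-specific effect with another ablation approach, such as Defa4-Cre-activated diphtheria toxin A. The common driver means that it needs the same histology at the same ages.

Test for increasing Paneth dependence only across ages at which the other lineages remain intact. Present the remaining time points as barrier function after small intestinal secretory cell loss.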